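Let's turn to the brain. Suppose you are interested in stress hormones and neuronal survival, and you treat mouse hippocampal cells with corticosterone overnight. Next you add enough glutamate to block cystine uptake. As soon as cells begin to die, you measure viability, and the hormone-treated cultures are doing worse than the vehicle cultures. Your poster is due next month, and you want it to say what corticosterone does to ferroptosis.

Write "corticosterone worsens survival," and you might have the later outcome backward. In kidney cells, dexamethasone can sensitize first and protect hours afterward, apparently because its receptor raises ferritin and lowers available iron, outweighing lost glutathione. That evidence is from one line, so test yours. Hold pretreatment steady and keep sampling until most controls die. At every time, divide hormone-plus-glutamate viability by vehicle-plus-glutamate viability within each replicate. Does it cross from below one to above one, with a treatment-by-time interaction? Then you have a reversal. And measure ferritin and labile iron beside glutathione, both early and late.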